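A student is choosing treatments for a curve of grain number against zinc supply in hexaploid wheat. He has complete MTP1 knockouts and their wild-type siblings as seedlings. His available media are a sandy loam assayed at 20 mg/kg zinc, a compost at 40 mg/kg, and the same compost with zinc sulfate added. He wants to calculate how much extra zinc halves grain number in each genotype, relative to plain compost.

Start with how a grain arises. As a rough model, write floral zinc as F = pU, where U reflects uptake and p is the fraction escaping the stem nodes. Selfed grain number is then G = N × m(F) × f(F), where N counts florets, and m and f are the probabilities of male and female success.

Removing MTP1 raises p. In plain compost, F becomes about threefold normal, driving both m and f to zero. Healthy donor pollen repairs only m, so G stays zero. The loam permits normal height, but selfed G remains zero there too. His ratio, G(dose)/G(compost), is therefore 0/0.

Since genotype fixes p, he must cut U drastically before flowers develop. Uptake has three sources, and each dictates a step:

1. Adhering compost supplies zinc, so wash the seedling roots bare.
2. The medium supplies zinc, so substitute equal volumes of sand and perlite.
3. Feed supplies zinc, so use 0.005 µM ZnSO₄ with all other nutrients maintained, three times weekly until ripening.

He can then raise the dose stepwise in both genotypes and find where G(dose)/G(0.005 µM) reaches one half. That point is unknown. Evidence for recovery is sparse and confounds medium with zinc, which this single-medium series would help resolve.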